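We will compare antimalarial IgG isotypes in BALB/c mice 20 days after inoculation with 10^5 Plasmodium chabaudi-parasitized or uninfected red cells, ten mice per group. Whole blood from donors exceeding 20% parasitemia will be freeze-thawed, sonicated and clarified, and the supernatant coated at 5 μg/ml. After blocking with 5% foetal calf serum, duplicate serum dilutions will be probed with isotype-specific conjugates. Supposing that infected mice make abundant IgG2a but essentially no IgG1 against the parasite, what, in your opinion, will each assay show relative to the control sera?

The IgG2a assay should give a strong signal with infected sera, staying well above the controls over several dilutions. The IgG1 assay should give curves at or close to those of the controls.

Freeze-thawing and sonication release parasite proteins, and blood above 20% parasitemia supplies enough of them to capture an abundant antibody response. Each conjugate then reports its own isotype, so plentiful IgG2a produces a high titre while the missing IgG1 adds essentially nothing. Background from the coating or blocking material is shared by both groups.

The lysate also contains mouse red cell proteins, and malaria can induce autoantibodies that mice given uninfected cells would lack. Could these change the pattern? They would have to include enough IgG1 against the coated host proteins to mimic a real antiparasite response. That is unlikely here. Such autoantibodies are generally of much lower titre than the response to the parasite, clarification removes much of the membrane material that they recognise, and the soluble host protein is mostly haemoglobin. There is also little reason to expect them to favour IgG1 in a response so skewed towards IgG2a. They might add slightly to an already large IgG2a signal, or lift IgG1 a little at the lowest dilutions, but neither would obscure the contrast.

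Compare infected with control titres within each isotype, since the conjugates may differ in sensitivity. Expect a large rise for IgG2a and little or none for IgG1.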